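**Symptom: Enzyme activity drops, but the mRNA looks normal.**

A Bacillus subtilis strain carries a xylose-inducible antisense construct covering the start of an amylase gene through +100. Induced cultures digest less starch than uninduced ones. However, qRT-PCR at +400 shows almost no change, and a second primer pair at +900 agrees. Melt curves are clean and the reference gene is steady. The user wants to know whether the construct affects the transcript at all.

**Possible cause:** Both assays sit downstream of the paired site. A message can be cut at that site while its downstream portion persists, so the two assays can agree and still miss strong silencing. Moving both primers inside the targeted region would also hide the loss, because they would amplify the antisense and its plasmid.

**Remedy:** The first step matters most.

1. Design a product that crosses the edge of the targeted region. Place the forward primer at +10 to +30 and the reverse at +160 to +200. Only RNA continuous across that stretch will register. The antisense lacks the reverse site and cannot amplify exponentially.
2. Retain a downstream assay, and add one for any later cotranscribed gene, to see how far the loss reaches.
3. Verify antisense expression with one primer in the transcribed vector sequence and one in the insert.
4. Harvest early and late, since antisense levels and silencing can fade. Treat the RNA with DNase and make one random-primed cDNA preparation per sample.
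5. Calculate ΔCt as target Ct minus reference Ct, then ΔΔCt as induced ΔCt minus uninduced ΔCt. The fraction remaining is 2^(−ΔΔCt). Never average across amplicons.
6. Check that the new pair gives no meaningful product from chromosome-free plasmid and no response to xylose in empty-vector cells.
7. Mix equal amounts of induced and uninduced RNA before reverse transcription. A signal below their linear average suggests that antisense interferes with the assay and exaggerates the drop.

**Interpretation:** A fall confined to the new amplicon indicates a local effect. If later genes fall too, they may contribute to the phenotype. If nothing falls, translation may still be blocked, so follow up at the protein level.

Support for this positional effect is narrow, and labs report mixed results. Some bacteria may clear the entire message, so compare both positions in your strain.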